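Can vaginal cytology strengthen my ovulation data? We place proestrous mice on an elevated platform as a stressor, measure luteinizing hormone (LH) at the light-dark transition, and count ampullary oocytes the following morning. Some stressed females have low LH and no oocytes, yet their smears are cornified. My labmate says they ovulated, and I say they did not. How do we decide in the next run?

Neither of you can tell yet. Cornification reflects estradiol exposure and occurs with or without ovulation. Your own evidence has a bigger consequence for scoring, though: an early ovulator may show low LH at dusk and have moved her oocytes beyond the spot you inspect. Calling her anovulatory inflates the blockade rate.

Settle it by searching the complete oviduct. Harvest both sides, including the ovary and uterine tip, 16 to 17 hours after the anticipated LH peak. Make sure same-day controls still have cumulus masses in distended ampullae. For every flat or empty ampulla, work down the remaining tube with fine needles, counting oocytes and noting their location. Flag torn specimens.

If you find oocytes lower down, your labmate is right, and that mouse probably ovulated early, although this does not demonstrate an early surge. If two thorough searches find nothing, you can say that ovulation was undetected at harvest.

Keep LH as its own variable, using your proestrous morning mean plus three standard deviations as the surge cutoff, and cross-tabulate it with the dissection findings.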